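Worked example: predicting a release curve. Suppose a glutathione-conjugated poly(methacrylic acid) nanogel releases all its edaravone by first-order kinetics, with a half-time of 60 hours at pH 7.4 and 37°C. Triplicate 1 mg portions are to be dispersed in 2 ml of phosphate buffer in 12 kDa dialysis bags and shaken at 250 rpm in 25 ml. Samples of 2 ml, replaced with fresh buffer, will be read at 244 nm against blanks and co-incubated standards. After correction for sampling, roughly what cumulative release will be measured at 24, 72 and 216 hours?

Expect roughly 24% at 24 hours, 56% at 72 hours and 92% at 216 hours.

The fraction released is 1 − 0.5^(t/60), and these times correspond to 0.4, 1.2 and 3.6 half-times.

Could the bag be setting the rate? It would have to pass drug on a timescale approaching the 60-hour release half-time. Edaravone is only 174 Da, far below the 12 kDa cutoff, and should cross a small, shaken bag in roughly an hour or two. That delay costs only one or two percentage points at 24 hours and less later. Using the full 27 ml in the calculation accounts for dissolved drug inside the bag, so the curve reflects the nanogel.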